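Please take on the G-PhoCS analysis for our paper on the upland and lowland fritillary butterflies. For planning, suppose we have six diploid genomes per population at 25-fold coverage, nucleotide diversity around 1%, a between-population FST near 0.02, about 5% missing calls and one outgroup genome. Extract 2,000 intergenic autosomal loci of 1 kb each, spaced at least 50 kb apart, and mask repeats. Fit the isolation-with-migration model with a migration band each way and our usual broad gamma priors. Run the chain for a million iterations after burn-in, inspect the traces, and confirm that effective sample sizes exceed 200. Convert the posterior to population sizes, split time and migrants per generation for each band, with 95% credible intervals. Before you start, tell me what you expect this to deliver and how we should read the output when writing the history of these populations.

I expect a fairly tight ancestral population size, looser present-day sizes and little ability to separate split time from migration. An FST of 0.02 could reflect complete isolation for about 0.04N generations, or an old separation with several migrants per generation. Tracing the twelve copies from one population backwards under the recent split, only one or two merge before reaching the common ancestral population. Under the old split, they cross repeatedly between habitats before merging. Both routes yield thoroughly mixed genealogies.

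Coverage and missing calls hardly worry me, since 25-fold data give reliable heterozygotes, and 50 kb spacing should make butterfly loci effectively independent. Recombination within loci is a more serious risk. At 1% diversity, a kilobase probably contains several segments with different ancestries, which G-PhoCS forces onto one tree. The conflicts may be absorbed as extra mutations, distorted sizes or apparent gene flow, though I cannot predict how much.

Good traces and effective sample sizes above 200 would reveal neither problem, because a chain can mix well while largely returning its prior. Conversion would then turn that prior into plausible numbers of years and migrants, and unequal bands could become an unfounded story about dispersal downhill.

I will run the analysis as specified, then repeat it with the split time and migration prior means shifted tenfold each way. I will also fit matching simulated data, with recombination, from a recent clean split and an old split with gene flow, both tuned to our diversity and FST. We should interpret only parameters that hold steady across priors and are recovered in those simulations. Most likely, the paper will say that these populations are weakly differentiated and descend from a large ancestral population, while leaving the date of separation and the amount and direction of exchange unresolved.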